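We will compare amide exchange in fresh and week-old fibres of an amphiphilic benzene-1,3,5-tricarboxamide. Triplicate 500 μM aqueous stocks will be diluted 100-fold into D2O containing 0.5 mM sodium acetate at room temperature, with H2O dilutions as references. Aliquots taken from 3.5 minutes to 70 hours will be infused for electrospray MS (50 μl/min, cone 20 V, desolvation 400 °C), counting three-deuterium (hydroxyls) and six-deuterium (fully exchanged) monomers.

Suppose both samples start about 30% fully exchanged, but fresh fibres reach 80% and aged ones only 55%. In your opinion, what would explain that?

The 30% already fully exchanged at the first reading deserves a look, because fibres breaking up in a 400 °C desolvation stream could expose their amides to D2O. However, the droplets last roughly milliseconds and are cooled by evaporation, and every aliquot meets the same source conditions. Even if the source produced all of that initial 30%, it is the same for both samples and would not explain a gap that opens over hours in solution.

The likeliest explanation is that the fibres mature over the week into a more ordered, less dynamic state. Hydroxyls face the water and exchange almost immediately, whereas the amides are hydrogen bonded inside a hydrophobic core and exchange only when water penetrates or a monomer leaves the stack. The matching early values suggest a similar pool of loosely held monomers. Of the remaining 70%, about seven in ten exchange in fresh fibres, against just over a third in aged ones. Ageing has therefore stabilised the protected population, probably through tighter packing that slows monomer release and water entry.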